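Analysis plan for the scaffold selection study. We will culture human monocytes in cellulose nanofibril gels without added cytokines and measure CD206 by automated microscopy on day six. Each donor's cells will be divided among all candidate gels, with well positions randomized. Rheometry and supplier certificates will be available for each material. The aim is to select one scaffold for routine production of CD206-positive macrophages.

Most people would first compare one commercial anionic gel with plain cellulose and credit any gain to charge. That would probably miss the best scaffold, because commercial anionic gels are usually carboxylated. At comparable stiffness and substitution, phosphate should make roughly four-fifths of cells positive, carboxylate half as many, and sulfate about a quarter. We will therefore analyze each surface group separately, with phosphate as the lead candidate.

1. We will obtain 0.5% phosphorylated wood fibrils at about 0.84 mmol/g. Substitution will be estimated as 0.162 times group content, giving 0.14, and anionic comparators will have similar values.
2. We will match storage modulus at 37°C, since equal solids give unequal stiffness. Starting points are 1% for carboxylate, 0.75% for sulfate and 1.125% for unmodified fibrils.
3. Gels will be autoclaved at 121°C for 15 minutes. To minimize dilution, 19 volumes will receive one volume of 10× PBS by positive-displacement pipette. Twenty volumes of this will receive one volume of concentrated cells, at a density set in a pilot.
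4. Each well will hold 40–50 µL, overlaid to 200 µL with serum-free MammoCult containing 10% proliferation supplement, glutamine, antimicrobials and 4 µg/mL heparin. We will add 100 µL on day three.
5. Every donor will also supply unstimulated and M-CSF/IL-4 controls on plastic.
6. We will measure day-six viability directly with a dead-cell stain. ATP alone could mislead, because it can fall in gel without extra death.
7. We will report the positive fraction and staining intensity among live cells, calculating differences between gels within each donor. Anionic gels will never be pooled.
8. We will adopt the phosphorylated gel if it leads the candidates and approaches the cytokine control with acceptable survival.

Existing evidence involves few donors and one phosphorylated material, so each new supply will be rechecked. We will not infer conventional M2a identity or receptor-mediated uptake from CD206 staining.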